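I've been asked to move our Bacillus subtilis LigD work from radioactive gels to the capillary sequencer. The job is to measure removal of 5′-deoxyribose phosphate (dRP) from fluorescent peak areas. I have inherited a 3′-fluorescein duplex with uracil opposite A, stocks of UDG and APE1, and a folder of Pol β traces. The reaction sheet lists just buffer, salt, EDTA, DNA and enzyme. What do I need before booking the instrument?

These peaks arise because UDG removes uracil, APE1 cuts beside the empty sugar, and a lyase takes that sugar off, changing the labelled strand's mobility. So the DNA I give LigD has a one-nucleotide gap. That matters, because this enzyme shows release only after the gap is filled. The sheet suits Pol β, which can skip filling, but it would leave LigD looking inactive on any detector. Metal-free cleavage doesn't help if I block the step before it.

First, I'll rescue the existing substrate by leaving out excess EDTA and adding about 0.6 mM MnCl₂. With A in the template, my three tubes get 10 µM dTTP, 10 µM UTP or no nucleotide. Free ddTTP would go in too poorly to be useful.

Second, I'll order two strands that sit end to end across the whole template. The downstream one gets the 3′ dye and a spare, unpaired, 5′-phosphorylated deoxyuridine. UDG alone then gives me a nick with dangling dRP, which I'll run without nucleotide, plus and minus manganese. A dideoxy upstream end would prevent sealing if I want simpler traces.

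Third, I'll try 60 nM enzyme at 30°C for 30 minutes, then titrate, since those conditions suit 0.5–1 nM radiolabelled DNA. I'll stabilise on ice with 100 mM fresh NaBH₄, desalt, and check my peak assignments against 20% urea-PAGE.

Fourth, I'll calculate products/(products + remaining dRP), counting 5′-phosphate, adenylated and ligated peaks. The last two can appear without ATP because the ligase may arrive adenylated. Matching blanks will correct for spontaneous loss and uncut DNA.

Finally, I'll confirm that sealed product withstands alkali, and that the borohydride-trapped adduct shifts on a protein gel after tag removal. The filling requirement rests only on endpoint gels, so I'm keeping the unfilled tube to see it for myself.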